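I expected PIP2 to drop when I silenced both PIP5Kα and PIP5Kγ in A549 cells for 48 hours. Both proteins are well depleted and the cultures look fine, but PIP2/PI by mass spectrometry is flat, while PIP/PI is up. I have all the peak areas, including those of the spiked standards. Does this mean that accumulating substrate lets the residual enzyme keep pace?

You cannot tell yet. Double knockdown can reduce PI without killing cells, though its generality is uncertain. Losing 20% of PI would mask an equal PIP2 loss and lift PIP/PI by 25%. Calculate PI over its standard for equally seeded cultures within each experiment, checking cell numbers. Unless the confidence interval rules out a misleading decline, normalize each standard-corrected lipid to independent input, such as protein. Should scatter obscure the answer, call it undetermined and run a 30-minute pan-PIP5K inhibitor dose series, verifying PI again. Compensation requires demonstrably maintained PIP2.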